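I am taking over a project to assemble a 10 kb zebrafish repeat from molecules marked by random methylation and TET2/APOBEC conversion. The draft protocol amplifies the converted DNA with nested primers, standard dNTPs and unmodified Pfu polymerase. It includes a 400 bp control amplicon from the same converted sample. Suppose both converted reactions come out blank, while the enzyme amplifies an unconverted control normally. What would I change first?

The length and chemistry make me think of 5-methyl-dCTP. TET2/APOBEC-converted templates near 10 kb amplify poorly or not at all with standard nucleotides and efficiently with that one included, although this rests on a passing observation at one human locus.

That route, however, needs a polymerase that can read the template. This protocol uses unmodified Pfu, which stalls at uracil. APOBEC turns unprotected cytosines into uracils, and they will be in the template whichever nucleotides I supply. Losing even the 400 bp product while unconverted DNA amplifies fits that explanation. Adding methylated nucleotide to the Pfu reaction would leave the block in place.

So the ordinary fix comes first. I need a long-range polymerase that reads uracil, and I'll choose one that also accepts modified nucleotides. Once the short control works, I can judge the long reaction and compare matched mixes with and without 5-methyl-dCTP on this fish sequence. If the short control stays blank, I'll check the primers and template. My first move is to replace the enzyme and repeat the control with standard dNTPs.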